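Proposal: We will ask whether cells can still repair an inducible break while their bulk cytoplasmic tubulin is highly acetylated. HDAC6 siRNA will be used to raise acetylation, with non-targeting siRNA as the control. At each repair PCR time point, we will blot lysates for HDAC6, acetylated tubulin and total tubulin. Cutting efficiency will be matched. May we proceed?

Review: A knockdown validated in lysates and paired with a single-site readout invites an objection. Cell-wide depletion can leave enough protein to serve one small location. With SIRT1, recruitment to a break can persist even when a global substrate responds, so normal repair cannot establish dispensability.

That objection applies when the claim rests on removing an activity from the break. Yours rests on the state of bulk tubulin, away from chromatin, and your blot measures exactly that pool at every time point. If tubulin is highly acetylated and the break is repaired, you have your answer, however much HDAC6 survives. The proposed blots are the right validation, so please proceed.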